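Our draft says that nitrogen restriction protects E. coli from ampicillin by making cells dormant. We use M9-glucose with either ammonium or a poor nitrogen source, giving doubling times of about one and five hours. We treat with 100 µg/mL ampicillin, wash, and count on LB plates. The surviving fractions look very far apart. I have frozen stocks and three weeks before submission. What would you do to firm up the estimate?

Repeat the comparison using most probable number (MPN) counts in each culture's own M9 formulation. LB plates can miss wall-damaged survivors, perhaps detecting only one in fifty from fast cultures while finding nearly all from slow ones. Much of your protection could therefore arise during counting. That figure has narrow support, so measure the loss yourself.

Wash pretreatment and treated samples, resuspend to the starting volume without drug, and serially transfer 50 µL into 450 µL of the matching medium until the final wells should contain no cells. Use several independent cultures and eight series each, giving about 0.2 log₁₀ standard error per count. Prevent drying and wait until the positives stop increasing, roughly six days for your slow condition.

Enter the scores in an MPN calculator and divide treated by pretreatment values. Plate those same suspensions too. If the MPN-to-colony ratio differs between nitrogen sources, publish the liquid estimate.

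Drop the dormancy claim unless imaging supports it, because cells that were growing before treatment can also survive.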